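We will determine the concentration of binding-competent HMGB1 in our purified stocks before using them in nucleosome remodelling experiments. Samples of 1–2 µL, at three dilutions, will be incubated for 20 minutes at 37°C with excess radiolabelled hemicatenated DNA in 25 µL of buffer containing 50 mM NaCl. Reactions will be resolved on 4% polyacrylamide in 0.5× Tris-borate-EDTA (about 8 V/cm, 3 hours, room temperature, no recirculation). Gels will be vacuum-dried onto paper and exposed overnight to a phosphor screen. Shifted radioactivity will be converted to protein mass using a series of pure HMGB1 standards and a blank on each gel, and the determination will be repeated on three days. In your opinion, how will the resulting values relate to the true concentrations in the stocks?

The phosphor screen measures labelled DNA at the shifted position, so the signal reflects protein that bound the probe and stayed bound during electrophoresis. With probe in excess and well above the dissociation constant, that signal is proportional to active protein. A stock containing no binding-competent HMGB1 would resemble the blank, however much total protein it held.

Signal could be hidden if complexes dissociated during three hours at room temperature. That matters for the weak complexes HMGB1 forms with ordinary linear DNA, but its binding to hemicatenated DNA is exceptionally tight, in the picomolar range or below, and the gel further favours rebinding. Half-strength Tris-borate-EDTA has low ionic strength and adequate buffering for this run. Moreover, the standards travel through the same gel, so any modest fractional loss cancels. A meaningful bias would require the stock complexes to decay much faster than those of the same protein in the standards, and nothing suggests that. Cooling and recirculation are unnecessary.

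Another DNA-binding protein could mimic the signal, but in a purified stock it would have to be abundant and give a complex of similar mobility, which is unlikely. The calibration also assumes that the standard is active. A standard that was 90% active would inflate results by about 11%, without changing comparisons between stocks, and a large inactive fraction is not expected for a properly stored preparation of this robust protein.

The values should therefore closely match the true concentrations of binding-competent HMGB1, within pipetting error and the accuracy of the standard, with no systematic underestimate from the gel conditions. Use the dilutions that fall within the standard curve and leave ample free probe, which should agree after dilution correction.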